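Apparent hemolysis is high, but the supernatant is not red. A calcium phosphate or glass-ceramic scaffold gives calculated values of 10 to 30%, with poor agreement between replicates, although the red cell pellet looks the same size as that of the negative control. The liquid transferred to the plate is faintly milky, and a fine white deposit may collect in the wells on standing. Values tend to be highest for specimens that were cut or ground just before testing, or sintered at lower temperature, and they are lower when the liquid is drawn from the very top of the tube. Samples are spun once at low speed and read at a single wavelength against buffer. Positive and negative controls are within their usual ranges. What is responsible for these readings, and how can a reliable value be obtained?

The readings are almost certainly caused by fine ceramic particles scattering light, which the reader records as absorbance. Cut, ground and lightly sintered specimens shed the most debris, and a single slow spin leaves some suspended. The controls contain no ceramic, so they are unaffected.

To confirm this, respin a milky supernatant at 10,000 to 15,000 g for ten minutes. A white pellet and a fall in absorbance settle it. An appreciable reading at 700 nm, where hemoglobin barely absorbs, also indicates scatter.

For a reliable value, clean specimens after cutting by brief sonication in ethanol, or gentle rinsing if fragile, and dry them thoroughly. After incubation, pellet the cells at about 800 g, transfer the supernatant to a fresh tube, and only then spin it hard, so that intact cells are not damaged. Read the upper portion at 540 nm, subtract the 700 nm reading, and treat the controls identically. Include a scaffold incubated without blood, which should now read close to buffer.

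If haze remains, use a low-binding 0.2 µm filter. Since calcium phosphates can adsorb hemoglobin, check recovery by taking dilute lysate through the whole procedure with a scaffold. If the material will shed particles in use, test unwashed specimens too. Any remaining signal with hemoglobin peaks near 541 and 577 nm represents real hemolysis.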